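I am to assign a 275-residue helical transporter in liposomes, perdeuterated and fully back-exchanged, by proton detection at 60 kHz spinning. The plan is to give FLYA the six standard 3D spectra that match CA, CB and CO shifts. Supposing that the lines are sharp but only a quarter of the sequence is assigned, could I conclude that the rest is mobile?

Before interpreting gaps, I should ask how the pieces get joined. Separate measurements are bundled by a shared label, and the bundles are chained by matching values. As a collection grows, labels coincide and several chains fit equally well, so an item can be detected perfectly and still have no definite place.

My labels are amide peaks, and my matching values are carbon shifts. Ambiguity in both is probably why even a well-ordered barrel of this size can stall near a quarter. The evidence is thin, and for a helical protein this is only a suspicion, but I could end up calling rigid helices mobile. I'll count the (H)CANH peaks, since many more peaks than assigned residues would point to a linking problem.

So low coverage from these six spectra would not establish motion, however sharp the lines. I'll budget now for one more complete pair. If short trials show enough signal, that will be 4D (H)COCANH and (H)(CO)CACONH; the alternative is the 3D pair linking each amide to its neighbours' nitrogens. Either might roughly double coverage, with little gain from further spectra. I'll run FLYA on all eight, then check and extend its stretches by hand.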